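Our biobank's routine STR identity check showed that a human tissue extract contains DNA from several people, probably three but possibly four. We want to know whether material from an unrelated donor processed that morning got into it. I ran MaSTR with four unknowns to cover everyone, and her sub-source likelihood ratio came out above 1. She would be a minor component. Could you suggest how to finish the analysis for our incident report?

Your fourth contributor may not exist. With a surplus contributor, MaSTR's "sub-source" Simple LR tends to exceed 1 for absent people, probably because they can match different components at different loci. Use the Overall LR, labelled "sub-sub-source". It multiplies her locus LRs within each position and then averages those products, addressing whether she contributed at all. Non-contributors generally stay below or near 1. Run both three and four contributors, and report any change in conclusion. Evidence for this effect is limited, so check it by overcounting a known mixture and testing absent donors.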